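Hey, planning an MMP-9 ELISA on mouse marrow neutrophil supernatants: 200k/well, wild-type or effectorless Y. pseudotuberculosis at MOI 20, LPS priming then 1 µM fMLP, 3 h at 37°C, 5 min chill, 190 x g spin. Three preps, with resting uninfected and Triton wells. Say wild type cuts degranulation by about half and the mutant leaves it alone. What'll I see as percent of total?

I start with the baseline, because MMP-9 sits in easily mobilized gelatinase granules. Isolation and three hours on warm plastic will release a fair amount, so halving the stimulated response won't halve the raw percentage.

Then I wonder about order. LPS itself releases some MMP-9, and Yops can't retrieve what is already outside. Priming before infection could hide much of the inhibition, so I'd give the bacteria roughly 30 to 60 minutes of contact first. Your assumed halving implies that they act in time.

As rough estimates against Triton totals, I'd expect 15–30% from resting cells, 50–80% with the effectorless mutant plus LPS/fMLP, and 35–55% with wild type. For example, with resting at 20% and the mutant at 70%, halving the induced release puts wild type at 45%, or 25% versus 50% after baseline subtraction. I'd include uninfected LPS/fMLP wells if they aren't already planned, since resting wells can't show that the mutant leaves degranulation alone. The mutant should match those wells or run slightly higher, because bacterial contact is itself a stimulus.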